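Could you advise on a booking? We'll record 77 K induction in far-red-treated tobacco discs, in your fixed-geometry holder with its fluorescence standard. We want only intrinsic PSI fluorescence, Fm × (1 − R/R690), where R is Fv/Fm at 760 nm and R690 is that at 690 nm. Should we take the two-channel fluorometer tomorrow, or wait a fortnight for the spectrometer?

Positioning often troubles amplitude measurements, but the holder and standard cover that. You do have two emitters sharing a channel, which misleads when one's signal is assigned to the other. Breakdown of S-nitrosoglutathione can look incomplete for that reason, as later products absorb at its wavelength. In leaves, PSII's tail outlives the PSI band and inflates spillover estimates, which call for locating the Fv/Fm minimum, near 750 nm, and fitting the leftover share using the Fm spectrum.

Your formula, though, removes everything that varies like PSII, whether it arrives directly or through spillover. The tail will be present, but its size cannot change your answer. Take the fluorometer tomorrow, and read at 690 and 760 nm as planned.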